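"Stored for years at room temperature" looks, at a glance, like a label meaning "no RNA". But spiders kept that way in 95% ethanol can provide thousands of coding sequences. Loss of water probably slows the decay, and software can rebuild genes from overlapping pieces.

"Extracted in alkali" looks equally fatal for a sequencing method that needs double-stranded DNA. Nevertheless, certain alkaline preparations from tuberculosis cultures work well after purification, by a mechanism that nobody has established. Both samples retain enough for the assay despite a history that seems to disqualify them.

Now try this exercise.

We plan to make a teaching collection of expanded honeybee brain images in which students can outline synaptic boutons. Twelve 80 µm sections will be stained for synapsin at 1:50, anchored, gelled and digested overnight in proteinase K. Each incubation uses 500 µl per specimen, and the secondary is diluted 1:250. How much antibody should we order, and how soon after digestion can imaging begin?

The tempting solution is 120 µl of primary, 24 µl of secondary and imaging that same day. It supposes that nothing can be detected afresh once the sample is damaged, although assays that need only small remnants often still work.

Digestion takes the place of storage or alkali, and tethered protein fragments take the place of the usable nucleic acid. Ignoring them would leave the order short and the collection probably dimmer than necessary.

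Budget for two staining rounds, because repeating both antibodies after digestion can substantially raise the signal in this tissue. The evidence is qualitative, so don't count on a particular gain. Order at least 240 µl of primary and 48 µl of secondary, plus some for controls. After washing away the protease with PBS, allow two days at 4 °C for each antibody, with washes, and then six 15-minute water changes. Schedule imaging about five days after digestion ends.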